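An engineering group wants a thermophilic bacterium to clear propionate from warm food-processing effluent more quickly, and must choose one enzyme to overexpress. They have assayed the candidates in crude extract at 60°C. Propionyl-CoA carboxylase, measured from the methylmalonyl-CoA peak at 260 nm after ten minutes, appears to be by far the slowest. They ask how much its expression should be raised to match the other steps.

The answer depends on how that peak relates to the true rate. Let the enzyme make thioester P at a constant rate v, and let hydrolysis convert it to free methylmalonate A with rate constant k. Then

dP/dt = v − kP, so P = (v/k)(1 − exp(−kt)).

Since the total made is vt, the visible fraction is

P/(vt) = (1 − exp(−kt))/(kt).

If the half-life were one minute, only about a seventh would be visible at ten minutes. An adequate enzyme could thus look like the bottleneck without any downstream metabolism occurring. The remainder is

A = vt − P.

P levels off while A keeps growing, and A is invisible at 260 nm. Free methylmalonate is therefore the first thing to measure.

1. Combine extract at 60°C with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. Each carboxylation now introduces one labeled carbon.
2. Stop portions at 0, 5 and 10 minutes. Evaporate under nitrogen, avoiding hot acid, which can decarboxylate the product.
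3. Silylate in 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes.
4. By GC-MS, distinguish methylmalonate from its isomer succinate using standards, and integrate m/z 289 and 290.
5. Calculate the labeled signal as I₂₉₀ − rI₂₈₉, where r, roughly 0.24, comes from unlabeled standard. It should grow with time and require ATP and propionyl-CoA.

Rapid hydrolysis is not established for thermophiles generally, so test the premise by adding authentic methylmalonyl-CoA to extract at 60°C. Its half-life gives k = ln 2/t½. Stability would vindicate the original assay, whereas loss without methylmalonate would direct attention downstream.

Finally, obtain v by calibrating recovery and summing free acid, surviving thioester and any downstream products over time. Until then, the evidence is qualitative and cannot set an expression target.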